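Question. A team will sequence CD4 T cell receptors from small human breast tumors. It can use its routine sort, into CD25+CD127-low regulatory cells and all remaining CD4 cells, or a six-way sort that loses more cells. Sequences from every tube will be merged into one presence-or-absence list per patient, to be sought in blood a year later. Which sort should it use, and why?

Model answer. The routine sort carries a naming rule into a tissue where it may cover additional cell types. Such rules inflate one category at another's expense, as when CD115 makes apparent dendritic cells in the mouse abdomen count as macrophages. However, harm requires that the answer depend on the categories.

In breast tumors, CD25+CD127+ cells can resemble activated regulatory cells and share clones with them, so counting them as conventional can exaggerate overlap between lineages. They may well enter the second tube here. But the lists are merged, and a receptor is present whichever tube supplied it.

The team should use the routine sort, which preserves more cells. It should sequence both tubes, combine their clonotypes, and search the later blood for them.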